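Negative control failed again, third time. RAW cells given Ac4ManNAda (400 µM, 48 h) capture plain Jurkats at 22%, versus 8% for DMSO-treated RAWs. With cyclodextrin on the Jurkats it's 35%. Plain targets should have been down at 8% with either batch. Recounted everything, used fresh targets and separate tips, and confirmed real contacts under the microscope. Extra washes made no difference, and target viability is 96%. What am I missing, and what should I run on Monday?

The labeling is probably activating your RAWs, so plain targets needn't fall to 8%. Your checks make handling error unlikely, and 400 µM for 48 hours can raise CD11b, CD86, F-actin and capture without any cyclodextrin. Adamantane itself is the likely trigger, though the mechanism is unknown. The other candidates are sugar stress, hydrophobic sticking by adamantane, including unincorporated sugar in the membrane, and altered sialylation reducing repulsion between cells.

On Monday, start 0, 50, 100, 200 and 400 µM with matched DMSO, plus 400 µM amantadine (tag only) and 400 µM Ac4ManNAc or 2 mM ManNAc (sugar only). Keep the 48 hours, since 24 may barely label. On Wednesday, wash, test each against plain and cyclodextrin Jurkats, and check CD86, CD11b, morphology and viability of the RAWs themselves. At 0 and 400 µM, include wells with about 2 mM soluble hydroxypropyl beta-cyclodextrin to mask adamantane. Keep that exposure brief and avoid the methyl form, which strips cholesterol.

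If plain capture survives masking and tracks CD86, activation is the likely cause. Amantadine reproducing it implicates adamantane, while the sugar control doing so suggests sugar stress. If masking brings it toward 8%, adamantane is doing the sticking, so lower the dose and chase for a few hours in sugar-free complete medium. If neither fits, compare sialylation using SNA and MAL II lectins.

Your 13 point cyclodextrin gain may well be specific, provided it largely disappears with masking and is absent in DMSO RAWs. Use 22% as your recognition baseline and report the 14 points from labeling separately. Lower doses may reduce both. If you need resting cells and no dose preserves that gap with plain capture near 8%, attach adamantane through a PEG lipid instead and recheck CD86.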